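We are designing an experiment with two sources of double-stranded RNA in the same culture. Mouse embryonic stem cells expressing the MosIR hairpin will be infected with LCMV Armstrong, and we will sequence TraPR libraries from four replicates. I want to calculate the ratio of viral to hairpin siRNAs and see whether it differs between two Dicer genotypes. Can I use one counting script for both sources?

The natural first move is to sum 21–23-nt reads for each source. That works for MosIR, which has no viral termini and peaks at 22 nt after TraPR. It may inflate your numerator, however. LCMV terminal reads with a non-templated 5′ G make a 20-nt peak in mouse spleen, and 21-nt terminal reads are abundant in stem-cell TraPR libraries. Expect them in your combined design too.

Map to host, hairpin and complete viral segments with soft-clipping, and let up to three clipped bases count toward length. Flag viral reads beginning at a terminus with that G, which reverse-strand records show as a trailing C. Check that your reference isn't already absorbing it as a match.

Now calculate each replicate's ratio twice, with and without flagged reads. Compare length peaks and phasing too, including 22-nt steps inward within the terminal 100 nt of each strand. The flagged reads might include authentic siRNAs, so the lower ratio isn't automatically more accurate. Report both counts and ratios if your genotype conclusion changes. Otherwise, keep the ordinary calculation.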